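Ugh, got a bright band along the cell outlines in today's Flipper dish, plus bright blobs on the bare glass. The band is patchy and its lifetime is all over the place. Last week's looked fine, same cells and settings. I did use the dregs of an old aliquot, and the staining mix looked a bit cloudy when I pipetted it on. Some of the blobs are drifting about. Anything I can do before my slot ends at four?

That sounds like precipitated dye, and a fresh stain should rescue the session. The cloudy mix and drifting blobs fit aggregates, which stick to glass and cell edges and give erratic lifetimes. The old aliquot probably took up water.

If you have a spare dish, start it now. Bring a different aliquot to room temperature before opening it, then dilute to your usual concentration, typically 1 µM, in warm medium, mixing immediately. Check that it is clear, stain for 15 minutes and image. Allow about half an hour altogether.

Meanwhile, rinse the current dish gently two or three times with warm medium. That should remove the floaters, though stuck aggregates may stay. If this is your only dish and the membranes are now dim, restain with fresh mix. If you only have the old stock, warm it, vortex, spin hard for a few minutes and dilute from the top, expecting weaker staining.

Before collecting data, look for smooth outlines, clean glass and control lifetimes close to last week's. If blobs persist, check your medium without dye, and switch bottles if it is cloudy too.

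Should time run out, image the cleanest cells and treat them as pilot data, since masking won't remove aggregates too small to see. Leave the patchy band out of any analysis.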